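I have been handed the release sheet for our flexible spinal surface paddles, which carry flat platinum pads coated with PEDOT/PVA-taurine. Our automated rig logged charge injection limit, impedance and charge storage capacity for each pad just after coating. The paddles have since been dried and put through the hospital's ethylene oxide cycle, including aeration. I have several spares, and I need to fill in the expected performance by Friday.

I could export the log, but it describes the paddles before processing. The pads have the same coating as a penetrating array might, so I should likewise expect drying and sterilisation to have reduced their injection limit. A quick storage capacity check could falsely reassure me, since that number may hold steady at first.

I need the spares fully rehydrated in buffered saline and back on the rig, with the same charge-balanced biphasic pulses and phase width. I will confirm that the software removes the immediate access voltage from the last voltage of the cathodic phase, then ramp the current until that difference hits −0.6 V against Ag/AgCl. The limit is current times phase width over geometric pad area.

I will average by paddle, calculate new-to-old ratios and base the sheet on the new means. There is too little evidence to guess the loss, and I cannot blame the gas without controls that were only dried and rewetted. The sheet must also request a polarisation check after implantation at the working pulse width.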